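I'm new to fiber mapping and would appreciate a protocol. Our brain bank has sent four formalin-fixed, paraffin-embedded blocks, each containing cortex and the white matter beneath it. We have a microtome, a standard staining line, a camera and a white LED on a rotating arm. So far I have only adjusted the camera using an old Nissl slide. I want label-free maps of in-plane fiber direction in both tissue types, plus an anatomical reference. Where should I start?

Use computational scattered light imaging, and acquire your maps before removing any paraffin. That order matters most. The signal comes from refractive index differences, which wax probably enhances around fibers. The usual xylene treatment makes unstained tissue nearly transparent, leaving usable white matter but cortex that is lost in noise. Staining restores only a portion of the cortical orientations, whichever stain you pick.

1. Section at about 5 µm, float onto glass, and dry. Stay below the wax's melting point as a precaution.
2. Bypass the staining line entirely. Use no xylene, alcohols, stain or solvent-based mountant.
3. Wipe the bare glass clean and avoid scratched slides, since dust and scratches produce artifacts.
4. Aim the LED at about 45° and set exposure on the waxed section. Your Nissl setting may saturate, and you might need a tenth of it or less.
5. Record a complete rotation at 10–15° intervals without changing exposure.
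6. Photograph a diffuser at the same angles. Blur and normalize those images, then divide each tissue image by its counterpart.
7. In each pixel's profile of intensity against angle, locate peaks roughly 180° apart. Each pair gives an orientation of (φ₁ + φ₂)/2, modulo 180°. For example, peaks at 40° and 220° give 130°. Multiple pairs indicate crossings.
8. Examine the cortex itself for clear peak pairs and locally coherent directions that recur in adjacent sections. Good white matter is not a sufficient check.
9. Now dewax, stain and rescan for your anatomical reference. White matter directions should match the first scan.

Compare your four blocks at the same preparation stage, and remember that the maps cannot separate axons from other oriented structures. The evidence for better gray matter mapping in wax is slim and largely qualitative, but an extra scan between dewaxing and staining will let you judge it yourself. Try any changes to drying, coverslipping or aqueous mounting on spare adjacent sections first.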